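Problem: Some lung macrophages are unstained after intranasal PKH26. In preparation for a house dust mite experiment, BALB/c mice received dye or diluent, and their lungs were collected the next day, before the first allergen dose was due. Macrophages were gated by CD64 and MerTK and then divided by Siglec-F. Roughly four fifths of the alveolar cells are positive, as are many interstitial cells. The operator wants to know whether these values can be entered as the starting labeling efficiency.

Response: Yes, calculate and record them in the usual way.

PKH26 results need more caution once allergen challenges begin. Dendritic cells can then become positive for a short time, possibly by engulfing labeled macrophages, even while monocytes and granulocytes remain negative. Any that enter a macrophage gate inflate the apparent resident share. These lungs were collected before any allergen was given, so uptake during challenge cannot have affected them.

Set the threshold for each compartment using the diluent controls. Divide the number of positive cells by all cells in that gate, and enter the alveolar and interstitial values separately. It is normal for about a fifth to remain unstained. Dye given through the nose can also label cells in the interstitial gate, so neither observation calls for a new dose or a repeat.

No further animals are needed to answer this question. The values describe starting efficiency only, and specificity in the later experiment should be assessed in allergen-exposed mice harvested during its challenge week.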